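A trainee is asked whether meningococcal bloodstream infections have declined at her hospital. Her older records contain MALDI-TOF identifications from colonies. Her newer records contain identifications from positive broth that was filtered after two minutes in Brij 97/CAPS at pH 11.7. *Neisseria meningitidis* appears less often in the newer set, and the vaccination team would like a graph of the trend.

**Why might the graph mislead?**

The newer preparation can miss meningococci, perhaps half the time or more. The buffer reportedly ruptures them, so they are lost on filtering. She should rebuild both periods from subculture identifications before inferring a decline.

**Could wall type tell her which species are affected?**

It could not do so reliably. Gram-negative *Escherichia coli* performs well, whereas thick-walled *Cutibacterium acnes* can fail completely, even with formic acid. Each target needs its own test.

**How can she confirm the problem locally?**

The evidence is sparse and laboratories disagree, so she should ask trained staff to check, using a biosafety cabinet. They should process seeded blood-containing bottles beside an *E. coli* control and verify that colonies identify. If failures recur, they should filter equal portions of blood-free suspension treated with buffer or saline, then compare spectra and microscope counts. Relative recovery equals cells retained after buffer divided by cells retained after saline. Low recovery, with identification only from saline, calls for different lysis chemistry.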